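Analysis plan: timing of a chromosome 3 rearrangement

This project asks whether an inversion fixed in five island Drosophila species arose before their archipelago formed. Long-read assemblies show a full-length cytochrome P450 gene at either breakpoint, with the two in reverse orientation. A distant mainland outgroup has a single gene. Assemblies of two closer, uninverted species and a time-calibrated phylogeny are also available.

The primary estimate will be the interval from the five carriers' common ancestor back to their split from the nearest uninverted species. We will compare this interval with the archipelago's age.

P450 divergence will be secondary, because an inversion that separates older tandem genes looks like one that generated copies through staggered breaks. Such separation is too frequent to exclude on grounds of simplicity, and the mainland outgroup may have diverged before the duplication. Relying on the copies could thus wrongly place the inversion before the islands existed.

We will align both junctions with the uninverted arrangement, looking for shared intergenic DNA and truncated genes. We will also build a P450 gene tree and search the closer relatives for adjacent copies.

Duplication age will be calculated, with uncertainty, as T = K/(2r), using corrected synonymous divergence K and r = 0.011 per site per million years. T will date the inversion only if it fits the interval and the junctions indicate staggered breaks. Otherwise it will appear separately as an approximate upper bound. We will note that continued gene conversion would undermine this bound and that ancestral polymorphism could make the inversion predate the interval.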